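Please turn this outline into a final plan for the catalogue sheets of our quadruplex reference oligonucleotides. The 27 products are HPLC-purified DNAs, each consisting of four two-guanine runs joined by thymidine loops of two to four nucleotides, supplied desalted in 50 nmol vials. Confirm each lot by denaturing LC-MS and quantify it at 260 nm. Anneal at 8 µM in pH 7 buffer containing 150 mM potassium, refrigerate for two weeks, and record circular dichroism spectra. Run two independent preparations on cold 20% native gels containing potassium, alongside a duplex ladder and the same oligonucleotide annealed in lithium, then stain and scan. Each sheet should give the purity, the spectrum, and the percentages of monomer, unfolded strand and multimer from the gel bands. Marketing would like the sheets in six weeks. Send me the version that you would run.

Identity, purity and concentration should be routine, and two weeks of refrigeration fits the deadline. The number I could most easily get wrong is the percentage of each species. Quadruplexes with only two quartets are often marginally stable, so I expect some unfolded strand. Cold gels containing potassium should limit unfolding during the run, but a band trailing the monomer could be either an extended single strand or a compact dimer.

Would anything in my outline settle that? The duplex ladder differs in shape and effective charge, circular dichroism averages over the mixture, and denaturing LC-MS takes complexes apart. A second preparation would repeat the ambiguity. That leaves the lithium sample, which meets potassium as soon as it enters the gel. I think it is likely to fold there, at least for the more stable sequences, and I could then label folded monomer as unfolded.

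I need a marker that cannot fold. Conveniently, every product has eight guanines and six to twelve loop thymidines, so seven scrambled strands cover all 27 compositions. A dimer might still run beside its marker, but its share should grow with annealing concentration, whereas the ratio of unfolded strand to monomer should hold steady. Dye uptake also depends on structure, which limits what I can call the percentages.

Even with a perfect marker, must every folded monomer run ahead of it? Mobility depends on shape and effective charge, and 27 loop combinations may give several different folds. I cannot predict their positions, so a band beside or behind the marker could also be a folded monomer. If its share ignores concentration, that supports a single strand without showing whether it is folded.

I will run the outline with the seven scrambled markers, spreading their guanines as evenly as possible, and add two checks. Each product gets a parallel 80 µM anneal, loaded at equal mass, to show which bands gain share as multimers should. Products with slow bands also get slow heating and cooling at 295 nm and 8 µM, where a transition shows folding and hysteresis points to multimers.

Lot checks and annealing take week one, refrigeration weeks two and three, and measurements weeks four and five. The week six sheets give purity, spectrum and percentages of stained signal at 8 µM, leaving unresolved bands unassigned.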